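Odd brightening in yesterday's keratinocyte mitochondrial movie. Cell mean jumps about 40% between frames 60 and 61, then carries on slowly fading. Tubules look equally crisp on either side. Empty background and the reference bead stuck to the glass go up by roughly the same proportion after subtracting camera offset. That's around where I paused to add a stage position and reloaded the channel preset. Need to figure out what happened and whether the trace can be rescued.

Reloading the preset almost certainly changed an acquisition setting, and the trace is probably recoverable. The bead and background rose with the cell, which rules out biology, and the equally crisp tubules argue against a focus shift. Most likely I'd adjusted exposure or illumination power by hand and the reload restored the saved value. Gain is the other candidate.

I'll compare the metadata for frames 60 and 61, or check the preset against my starting settings if there are no per-frame values. I also need to check for saturation after the jump, since clipped pixels can't be recovered.

To correct it, I'll subtract the camera offset, divide the bead's mean in frames 61 to 65 by its mean in frames 56 to 60, and divide everything from frame 61 onwards by that factor, about 1.4. The cell trace should then join up. If the light dose increased, bleaching may be faster afterwards, so I'll fit the two segments separately, using real timestamps to account for the pause. If a step remains, I'll normalise each segment separately and avoid comparing intensities across the join.

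I'll keep the raw file and record the correction. Next time, I'll save the preset after any adjustments and set all positions before starting.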